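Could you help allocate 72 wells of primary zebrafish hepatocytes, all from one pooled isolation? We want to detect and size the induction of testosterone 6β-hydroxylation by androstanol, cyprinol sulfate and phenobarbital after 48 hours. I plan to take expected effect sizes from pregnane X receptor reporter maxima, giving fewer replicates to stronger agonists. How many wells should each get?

Variation between fish would normally come first, but pooling gives every treatment the same starting cells.

Your calculation is more vulnerable in its effect sizes, which are imported from a different system. When cells differ in how they process particular chemicals, responses don't shrink or grow by a common factor, and replication can end up where it is least needed.

You would spend wells on phenobarbital and skimp on the other two. Yet at millimolar doses phenobarbital produces some twice the activity of androstanol, notwithstanding the absence of the constitutive androstane receptor in fish. Cyprinol sulfate adds only about a fifth to baseline, so you could easily declare it inactive. Hepatocyte metabolism of steroids and bile salts may be responsible, though this is unconfirmed.

Let the reporter place your doses, which it does tolerably well, and base replication on hepatocyte responses. A reasonable start is 12 vehicle wells, six concentrations in triplicate for both phenobarbital and androstanol, and three concentrations with eight wells each for cyprinol sulfate. Span 20 μM for androstanol and reach 3 mM for phenobarbital, monitoring viability. Then use your well-to-well variance to check that eight replicates can resolve a 15–20% rise.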